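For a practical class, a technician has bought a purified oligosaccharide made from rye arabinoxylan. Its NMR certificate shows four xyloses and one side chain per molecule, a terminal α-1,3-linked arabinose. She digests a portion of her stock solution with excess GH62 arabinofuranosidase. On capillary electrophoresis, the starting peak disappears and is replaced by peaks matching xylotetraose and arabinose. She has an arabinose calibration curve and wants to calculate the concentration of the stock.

Free arabinose appears in such a trace because each cleavage releases one side chain from the backbone. If the stock has molar concentration c, each molecule carries n arabinoses, a fraction f is released and the overall dilution factor is D, the measured arabinose concentration is A = c × n × f / D.

The term that needs thought is f. It can stay well below one, even with abundant GH62, when the xylose next to an arabinose-bearing xylose carries another arabinose or glucuronic acid. GH51 is then used to remove the protected residues. Findings on that effect are mixed, so anyone with crowded substrates should check their own enzyme against standards of known spacing.

This molecule has just one side chain, so the neighbouring xyloses are necessarily bare. The loss of the starting peak and the appearance of xylotetraose also show that the reaction finished. Thus n = 1 and f = 1, giving c = A × D. The technician should read A from her curve and multiply by the dilution factor. Her GH62 digest is sufficient.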